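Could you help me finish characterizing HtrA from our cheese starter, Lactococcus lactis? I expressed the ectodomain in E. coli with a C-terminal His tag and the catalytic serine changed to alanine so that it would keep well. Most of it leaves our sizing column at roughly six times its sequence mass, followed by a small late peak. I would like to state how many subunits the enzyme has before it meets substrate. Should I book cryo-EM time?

Restore the serine first. That substitution can turn a monomeric HtrA into a mostly hexameric preparation, and cryo-EM could give a convincing hexamer while missing small monomers. The effect is documented for only one enzyme, so test yours directly.

1. Purify wild type and mutant, with identical boundaries and tags, by native nickel affinity and size exclusion. Keep every peak. Active ectodomains may survive perfectly well.
2. Check that the wild type is full length by SDS-PAGE and digests β-casein (10 µM each, 37°C).
3. Size both on a calibrated column at 10, 50 and 200 µM, covering pH 6 to 9. Reinject separated peaks to detect slow exchange.
4. Divide apparent mass by sequence mass, settling doubtful ratios by multi-angle light scattering.

Report the state of intact, active, substrate-free wild type, even if it is a monomer, which is plausible for a Gram-positive ectodomain. If only the mutant forms your large species, call it mutant-associated. Refolding the mutant is no shortcut, because it removes bound peptides but leaves the alanine. Your conclusion will cover the soluble ectodomain, since the anchored enzyme may assemble differently.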